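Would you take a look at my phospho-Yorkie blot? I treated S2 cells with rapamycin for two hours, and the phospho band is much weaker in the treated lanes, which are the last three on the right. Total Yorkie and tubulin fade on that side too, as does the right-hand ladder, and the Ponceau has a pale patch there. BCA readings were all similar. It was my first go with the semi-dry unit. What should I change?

From your description, the transfer failed on the right side. Rapamycin can't fade the ladder, and the pale Ponceau patch points the same way, so this blot can't tell you whether phosphorylation changed. Rerun the same lysates and fix these, likeliest first:

- Poor contact or trapped air usually leaves a defined patch. Roll out each layer, and cut the papers and membrane to match the gel.
- A dry area blocks the current. Soak the papers thoroughly, equilibrate the gel in transfer buffer for 10 minutes, and wet PVDF completely in methanol first.
- Uneven pressure tends to give a gradual fade. Clean the plates, center the stack, use the specified paper thickness and seat the lid level.

For one minigel, 15 V for 30 minutes is a reasonable start, though check your unit's manual. Stain with Ponceau before blocking and only continue if it's even. Coomassie staining the gel afterward will show whether protein stayed behind. If the same spot fails again, suspect a warped electrode and use wet transfer at 100 V for an hour, kept cold.

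This time, alternate control and treated lanes so a transfer fault can't mimic an effect. Block in 5% BSA, quantify phospho relative to total Yorkie, and probe for phospho-S6K (Thr398) to confirm the rapamycin worked.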